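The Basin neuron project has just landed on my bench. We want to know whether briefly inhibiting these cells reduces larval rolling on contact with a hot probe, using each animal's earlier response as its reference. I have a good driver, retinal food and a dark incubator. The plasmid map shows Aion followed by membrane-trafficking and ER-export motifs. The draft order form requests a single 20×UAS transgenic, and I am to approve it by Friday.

Those two motifs change the dose I need, because they get more opsin to the surface. With 20×UAS, rolling could be impaired before I activate anything, leaving me no normal reference. I will order 5×UAS pUAST-attB at attP2, which can be enough for silencing. Evidence is limited to one circuit, so I will first compare dark-reared, retinal-fed larvae with parental and no-retinal controls. An abnormal baseline means checking for light leaks, then lowering expression. I will go higher only if the baseline is normal and inhibition is inadequate.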